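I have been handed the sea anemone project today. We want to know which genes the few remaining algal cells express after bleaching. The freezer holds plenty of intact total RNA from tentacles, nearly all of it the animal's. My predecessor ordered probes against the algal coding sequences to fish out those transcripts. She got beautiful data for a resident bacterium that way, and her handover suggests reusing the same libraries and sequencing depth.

The alga is a eukaryote, so her bacterial success cannot set my budget. Bacterial capture can give about 90% coding reads, but here I should expect only 20-30% of target-mapped reads to count, with heavy multimapping rRNA. Bleached tissue puts me at the low end. Poly(A) selection before capture should bring that to about half, so I will make new, selected libraries for the alga.

The evidence is thin and labs disagree. I will pilot the palest anemone, map against all partners together, keep multimappers, and measure the coding and rRNA fractions before booking sequencing.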